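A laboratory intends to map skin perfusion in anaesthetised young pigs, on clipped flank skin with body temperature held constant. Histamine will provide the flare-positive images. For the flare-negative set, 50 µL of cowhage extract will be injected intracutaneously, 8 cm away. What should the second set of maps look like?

The control's expected behaviour is borrowed from another delivery route. Route decides which structures a substance meets, so an effect absent after surface application may appear after injection.

Pig skin, like ours, has mechano-insensitive C-fibres associated with flare. If the injected extract excites them, the negative maps will show spreading vasodilation, which might be misread as a species difference.

In humans, cowhage gives about 1 cm² on spicules but about 14 cm² when injected, probably because it reaches deeper endings. Suspect flare in the pig too, without assuming that size. Pilot spicules and extract beside vehicle and histamine. For an injected control, also test the agents that avoid widespread flare in people, β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL. Adopt one only if its area stays near vehicle's while histamine's spreads.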